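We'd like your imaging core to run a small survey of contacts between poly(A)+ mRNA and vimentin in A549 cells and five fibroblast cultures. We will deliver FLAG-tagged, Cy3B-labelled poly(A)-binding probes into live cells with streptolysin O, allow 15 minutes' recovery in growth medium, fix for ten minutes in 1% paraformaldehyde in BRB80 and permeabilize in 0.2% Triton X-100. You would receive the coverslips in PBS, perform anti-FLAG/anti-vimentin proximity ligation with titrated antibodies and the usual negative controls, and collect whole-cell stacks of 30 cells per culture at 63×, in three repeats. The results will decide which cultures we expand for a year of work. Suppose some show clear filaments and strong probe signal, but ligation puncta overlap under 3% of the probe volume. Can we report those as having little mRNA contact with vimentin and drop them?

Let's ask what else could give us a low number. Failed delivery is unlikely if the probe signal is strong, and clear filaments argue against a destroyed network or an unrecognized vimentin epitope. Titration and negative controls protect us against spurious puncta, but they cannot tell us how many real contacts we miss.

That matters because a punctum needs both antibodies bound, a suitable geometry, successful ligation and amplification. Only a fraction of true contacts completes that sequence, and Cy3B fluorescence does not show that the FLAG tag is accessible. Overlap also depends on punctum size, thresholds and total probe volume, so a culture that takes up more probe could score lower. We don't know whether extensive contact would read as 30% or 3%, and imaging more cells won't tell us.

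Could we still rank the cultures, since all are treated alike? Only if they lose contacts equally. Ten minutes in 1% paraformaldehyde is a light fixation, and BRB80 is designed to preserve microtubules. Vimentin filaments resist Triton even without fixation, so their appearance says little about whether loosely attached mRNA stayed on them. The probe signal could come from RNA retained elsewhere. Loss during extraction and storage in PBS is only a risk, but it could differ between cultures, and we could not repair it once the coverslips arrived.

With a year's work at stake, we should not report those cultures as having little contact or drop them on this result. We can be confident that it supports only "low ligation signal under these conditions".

A useful comparison has to be able to expose either way that fixation might fail. Stronger paraformaldehyde could reduce extraction, but if crosslinking itself hinders detection, both preparations would read low and falsely reassure us. We need a fixative that works differently, and since hybridization is finished beforehand, methanol is available.

We might reasonably fear that methanol would lose more RNA, and no argument from these facts settles it. Experimental results, though still sparse, indicate that probe signal is retained and that methanol followed by acetone yields more vimentin ligation signal than 1% paraformaldehyde, with or without BRB80. Ordinary staining does not reveal the difference. Its cause is untested, and its size may not carry over between antibodies or cell types.

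So let's prepare sister coverslips from each culture with ten minutes in methanol and two in acetone at −20°C, and image 30 cells under each fixation. We will compare Cy3B volume to check retention, and subtract the background from untagged probes for each preparation. The survey should use the fixation giving more specific puncta per probe volume, most likely methanol. Only cultures that remain low relative to the others across three repeats under that fixation should be dropped.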